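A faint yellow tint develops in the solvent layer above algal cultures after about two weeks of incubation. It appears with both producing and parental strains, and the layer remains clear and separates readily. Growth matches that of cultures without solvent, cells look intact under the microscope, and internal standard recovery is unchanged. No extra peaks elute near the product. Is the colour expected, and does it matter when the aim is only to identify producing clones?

Yes, a faint yellow tint is expected after two weeks, and it should not affect the identification of producing clones. It is most likely a trace of carotenoid, which dissolves readily in the solvent and is released by the few cells that die in any ageing culture. Its appearance with the parental strain shows that it is unrelated to production, while normal growth, unchanged internal standard recovery and a clean product region cover the ways it might have interfered.

The screen can continue without extra cleanup. Spin the sampled overlay briefly, transfer only the clear upper layer, and score clones by the ratio of product peak to internal standard, with a parental overlay of the same age as the negative control. Sample all clones at the same culture age and record their density, so that a good producer that grows slowly is not overlooked. The depth of colour is no guide to production.

Carotenoids are not volatile and tend to remain in the GC inlet, so a liner with glass wool, changed on the usual schedule, is sufficient protection. A product standard every twenty or so injections will show whether it needs changing sooner.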